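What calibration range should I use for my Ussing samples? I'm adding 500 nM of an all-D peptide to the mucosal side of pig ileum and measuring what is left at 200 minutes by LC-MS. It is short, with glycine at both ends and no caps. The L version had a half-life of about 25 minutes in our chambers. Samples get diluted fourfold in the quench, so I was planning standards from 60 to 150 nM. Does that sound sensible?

Your samples will probably fall below that range, because it assumes that most of the peptide survives. Glycine has no mirror-image form, so your terminal residues are the same as before. Brush-border enzymes can still remove them, even with D-residues next door.

Start from twice your L half-life, or 50 minutes. The surviving fraction is 2^(−200/50), about 6%. That means roughly 31 nM in the bath and 8 nM in the vial. Halving and doubling that half-life as a margin gives about 0.5 to 31 nM in the vial. I would run standards from 0.5 to 150 nM and confirm that the lowest is measurable in quenched buffer.

Add transitions for glycine loss from the N-terminus, the C-terminus and both. The main product of your L version could be a minor one now.

The doubling is thinly supported and results differ among labs, so try it on your tissue first. Take five or six samples within 100 minutes, plot ln(concentration) against time, and, if the plot is straight, use −0.693/slope as your half-life.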